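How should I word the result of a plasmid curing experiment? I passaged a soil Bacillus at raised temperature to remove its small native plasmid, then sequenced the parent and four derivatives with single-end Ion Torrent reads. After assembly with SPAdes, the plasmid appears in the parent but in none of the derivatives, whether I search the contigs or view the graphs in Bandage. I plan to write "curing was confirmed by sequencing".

Check the reads before claiming that. SPAdes can remove an entire plasmid from both graph and contigs despite having enough reads to reconstruct it, and success with the parent doesn't exclude this.

Map each derivative's trimmed reads to its assembly plus the plasmid. Nearly complete plasmid coverage, with a plasmid-to-chromosome median depth ratio like the parent's, means it is still there. If sequencing is adequately deep and plasmid-specific regions are uncovered, write "not detected in the reads". Test anything in between by PCR on the same DNA.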